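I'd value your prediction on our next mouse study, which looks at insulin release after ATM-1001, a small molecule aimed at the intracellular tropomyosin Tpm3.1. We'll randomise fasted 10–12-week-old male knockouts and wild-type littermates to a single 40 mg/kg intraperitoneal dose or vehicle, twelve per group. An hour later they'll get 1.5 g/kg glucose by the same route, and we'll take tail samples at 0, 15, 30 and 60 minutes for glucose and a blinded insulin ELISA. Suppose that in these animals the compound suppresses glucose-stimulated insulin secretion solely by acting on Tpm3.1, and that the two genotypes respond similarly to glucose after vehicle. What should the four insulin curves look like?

I'll follow the insulin from the beta cell to the plate. Glucose is absorbed from the peritoneum and triggers secretion, some insulin is removed by the liver, and the remainder reaches the tail blood. On the stated assumptions, the drug interrupts secretion only where Tpm3.1 is present. The knockouts have no target, and their normal vehicle response tells me that they manage without it, so I shouldn't expect them to resemble acutely inhibited wild types.

Could something downstream distort that pattern? Plasma insulin reflects clearance as well as secretion, so the compound could shift the curves by changing hepatic or renal removal. It would need a substantial separate effect to hide the suppression or create one in knockouts, and nothing here suggests that. Losses during sampling and assay should be shared across groups.

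I also wonder about feedback. Treated wild types will clear glucose more slowly, leaving a stronger stimulus for their islets later on. That could plausibly narrow or even close the insulin gap by 60 minutes, but it is unlikely to erase the early deficit, when all groups face a strong stimulus.

I therefore expect three curves that roughly overlap: wild type with vehicle, knockout with vehicle and knockout with ATM-1001. They should rise from fasting levels to a sampled peak at about 15 minutes, possibly 30, and decline towards baseline by 60. The fourth, wild type with ATM-1001, should start at a similar or slightly lower level and show a blunted rise, most clearly at 15 and 30 minutes, alongside higher and more prolonged blood glucose. The depth of suppression can't be predicted from these facts. The decisive comparison is the genotype-by-treatment interaction in the early insulin rise, with a drug effect in wild types and essentially none in knockouts.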